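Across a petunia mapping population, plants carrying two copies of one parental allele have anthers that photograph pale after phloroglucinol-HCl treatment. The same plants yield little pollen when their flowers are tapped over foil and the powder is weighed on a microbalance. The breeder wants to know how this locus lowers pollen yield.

Collected mass equals pollen mass present times the fraction escaping, so either abortion or closure lowers it. Redness mainly tracks coniferaldehyde, which can fall while lignin and opening persist. Colour thus determines neither term, and shared inheritance, even with complementation, allows independent effects.

Measure the terms before calling either cause likely. In at least three plants per genotype, section anthers through opening and Alexander-stain intact ones. Pollen retained by absent or delayed opening means failed dehiscence. Timely opening with green, collapsed grains means abortion. Assess lignin separately by autofluorescence at matched settings.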